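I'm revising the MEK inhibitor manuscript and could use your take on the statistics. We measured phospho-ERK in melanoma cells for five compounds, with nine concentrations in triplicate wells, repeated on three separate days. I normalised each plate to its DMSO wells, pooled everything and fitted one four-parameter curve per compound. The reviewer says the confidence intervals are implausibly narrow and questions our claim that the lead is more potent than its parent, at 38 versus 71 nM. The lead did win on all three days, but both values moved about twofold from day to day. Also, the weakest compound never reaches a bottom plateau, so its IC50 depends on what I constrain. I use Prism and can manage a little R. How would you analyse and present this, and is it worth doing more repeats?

The reviewer is right about the intervals. Pooling treats wells as independent experiments, whereas your n is three days. The potency claim may well survive, though, because shifts shared by both compounds cancel when you compare them within each day.

1. Keep the DMSO normalisation, average the triplicates, and fit each compound separately for each day. Use consistent constraints, fixing the top at 100% if the data support it.

2. Report the geometric mean IC50 with a 95% confidence interval calculated from the three log IC50 values.

3. Compare lead and parent with a two-tailed paired t test on log IC50, which Prism does directly. Back-transform the mean difference and its interval to give a potency ratio. With your roughly 1.9-fold difference, the interval will exclude 1 only if the standard deviation of the daily log10 differences is below about 0.11. Three wins alone are not enough, as a two-sided sign test gives p = 0.25. For comparisons across all the well-fitted compounds, use repeated measures ANOVA with Dunnett's test against the parent.

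4. For the weakest compound, report inhibition at the highest concentration, and give the IC50 as greater than that concentration if it never reaches 50%. If it does, report the concentration giving 50% of the DMSO signal, labelled as an absolute IC50, which depends much less on the bottom constraint.

5. Show curves with the mean and SD across days, plus a plot of daily IC50 values with lines joining lead and parent.

More repeats are worthwhile if the lead's superiority is central to the paper. I would run three more days with those two compounds on the same plate, fixing that number beforehand and reporting all six. This cuts the t multiplier from 4.30 to 2.57, and duplicate wells would do. Use freshly prepared, independent stocks, since a concentration error could produce a consistent twofold difference.

If you can't repeat it, give the ratio with its interval and say that the lead had a lower IC50 in each of three experiments.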